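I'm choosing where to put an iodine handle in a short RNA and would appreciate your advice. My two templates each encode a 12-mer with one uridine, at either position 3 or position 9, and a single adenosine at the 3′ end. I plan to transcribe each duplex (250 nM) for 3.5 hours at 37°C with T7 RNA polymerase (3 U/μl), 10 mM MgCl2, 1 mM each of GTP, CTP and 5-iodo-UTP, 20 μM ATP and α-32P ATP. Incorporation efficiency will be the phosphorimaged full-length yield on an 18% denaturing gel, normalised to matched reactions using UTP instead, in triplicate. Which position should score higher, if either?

Let's ride along with the polymerase. At position 3, we are still gripping the promoter and holding a dinucleotide by very few base pairs. Iodo-UTP is a good substrate, with its iodine pointing into the major groove, but any hesitation in adding or extending it gives that tiny RNA time to fall out. We then start again. By position 9, we haven't fully entered elongation, but we have a much more stable hybrid, so the same pause is less likely to cost us the transcript.

Could we insert a natural nucleotide instead and make a misleading full-length band? To distort the ranking, that would have to account for a sizeable share of the product. But we have 1 mM of a correctly pairing analogue competing against mismatched GTP and CTP, and a mismatch also extends poorly. Misincorporation should be roughly a percent or less. A lane lacking both UTP and analogue would show the worst case.

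At position 12, we wait for scarce ATP and might let go unlabelled. That wait also occurs in the matched UTP reaction, so it should largely divide out. Each completed 12-mer gets one templated labelling site, earlier abortive products stay invisible, and the iodine remains attached through the incubation and gel.

So we should expect position 9 to score higher, probably near its UTP control, with position 3 somewhat lower. The gap may be modest because T7 accepts this analogue well. The assay is a fair comparison, and position 9 is the better choice.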